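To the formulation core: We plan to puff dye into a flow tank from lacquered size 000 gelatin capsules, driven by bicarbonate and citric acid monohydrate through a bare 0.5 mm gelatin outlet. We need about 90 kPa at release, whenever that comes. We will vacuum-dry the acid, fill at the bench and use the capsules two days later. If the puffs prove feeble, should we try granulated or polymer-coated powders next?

Your release pressure is set by a barrier that sits in water while the gas accumulates. If a barrier weakens as it soaks, it gives way when the climbing load meets its declining strength. Anything that slows the climb then makes the release weaker as well as later.

That is probably how a gelatin outlet behaves, and your plan already contains a brake. Little tank water gets through lacquer, so the reaction relies partly on the water in the acid crystals. Drying them costs about 60% of the burst pressure, even in fresh capsules. Granules and coated powders also make gas too slowly, so you could work through both and wrongly decide that capsules cannot drive your dye.

Try undried monohydrate next, or better still first, and protect it by drying the air. Use about 420 mg of powder per capsule, at 1.2 parts bicarbonate to one of acid by mass. Mix, fill and seal in our nitrogen glove box at 15–19% relative humidity, closing the seams with UV-curing glue. Heat-seal the capsules into foil pouches containing that same air, and keep them at room temperature without desiccant. After two days they should fire more slowly, but at about their fresh pressure. Check five against your 90 kPa requirement before booking the tank.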